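How much function survives being switched off? Fly geneticists use a drug-stabilised repressor to postpone gene knockdown until adulthood. At 25°C enough knockdown escapes to injure developing neurons, and the injury can be mistaken for degeneration in the adult.

Cell biologists meet a similar difficulty when they deplete SIRT1 to test its role in DNA repair. Total protein falls sharply, yet SIRT1 can still gather at a break, possibly because a small pool can supply one site. Both interventions leave a remainder large enough to spoil the interpretation.

**Worked case**

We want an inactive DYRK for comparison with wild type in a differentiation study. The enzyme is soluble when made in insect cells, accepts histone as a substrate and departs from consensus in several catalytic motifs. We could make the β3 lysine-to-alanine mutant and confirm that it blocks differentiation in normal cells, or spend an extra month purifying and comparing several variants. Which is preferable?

The first route accepts a small alteration as a shutdown without measuring what is left. Any surviving function then gets counted as zero. Like the repressed fly or the depleted cell, the mutant could be doing the very thing it was meant to exclude, especially with such unconventional motifs. Whatever it still supported would falsely appear independent of phosphorylation.

Blocking differentiation would give no assurance, for a reason that the analogies cannot supply. In one divergent DYRK, the lysine mutant suppresses the cellular response almost as well as gene deletion while retaining about half its activity. Much less active mutants can leave that response intact.

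Spend the month. Include the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant and a catalytic-aspartate mutant. Establish linear conditions on histone, assay equal amounts beside wild type and a mock purification, and choose a well-behaved variant near background.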